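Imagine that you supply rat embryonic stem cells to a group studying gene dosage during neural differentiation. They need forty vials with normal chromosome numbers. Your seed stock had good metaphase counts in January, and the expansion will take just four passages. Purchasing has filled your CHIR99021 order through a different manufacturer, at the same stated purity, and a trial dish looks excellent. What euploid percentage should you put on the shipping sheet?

You cannot know yet, because January's figure belongs to January's medium. Another manufacturer's CHIR99021 can leave rat ES cells with twice the aneuploidy, or more, in roughly three passages, while the dish still looks excellent. Evidence for this is limited, so test your own bottle. Leave the seed stock frozen, except for one vial. Grow half in each product for three passages or more, then karyotype about 55 metaphases per half. Begin the expansion only when euploidy meets your specification and the confidence interval for the difference rules out a loss you couldn't accept.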